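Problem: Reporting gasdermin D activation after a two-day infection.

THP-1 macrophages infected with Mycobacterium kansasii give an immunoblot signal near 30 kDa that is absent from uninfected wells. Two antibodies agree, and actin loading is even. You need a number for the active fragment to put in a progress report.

That signal may contain two bands, both recognized by both antibodies, with only the upper matching the pore-forming fragment. Evidence is limited, so check your own samples. Treat differentiated THP-1 cells with 100 ng/mL LPS for four hours, then 20 µM nigericin for 30 minutes. Run their lysate beside yours on a 12% Bis-Tris gel, far enough to separate bands 1–2 kDa apart. Expose briefly and report band/actin for only the band aligned with this control's fragment. Pooling two equal bands would double your estimate of cleavage.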